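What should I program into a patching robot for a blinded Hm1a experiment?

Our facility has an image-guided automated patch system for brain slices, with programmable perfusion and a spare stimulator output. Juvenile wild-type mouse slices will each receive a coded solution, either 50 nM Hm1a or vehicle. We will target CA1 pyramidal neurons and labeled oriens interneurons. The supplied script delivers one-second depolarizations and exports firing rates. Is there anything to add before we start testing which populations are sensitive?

Use that spare output to drive the cells synaptically. The supplied script could report no effect in sensitive neurons, probably because current delivered at the soma misses amplification in the dendrites. An input that succeeds half the time exposes even a small voltage change.

Build the run in this order.

1. Load angled parasagittal slices, which help retain interneuron connections, and leave blockers out of the bath. Maintain whole-cell current clamp around −60 mV, capping holding current at 50 pA.
2. Position an electrode on the Schaffer collaterals. Oriens cells receive this drive through pyramidal neurons, so stimulate the alveus when you want to skip that relay.
3. Have the script search, cell by cell, for a strength yielding four to six spikes per ten stimuli at 1 Hz.
4. Lock that strength, switch solutions and retest. This matters most, because automatic retuning would erase your main outcome, the probability change.
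5. Now unlock it, recover 50% firing and export final strength divided by initial strength. Values under one indicate heightened excitability.
6. From the probability-matched blocks, extract threshold as the voltage at 10 mV/ms. Alveus-driven interneurons should shift roughly 3 mV negative.
7. Include 10 ms rheobase pulses in both periods as a second threshold check. They can reveal the drug but may overlook genotype differences.

On unblinding, expect increased probability in pyramidal neurons as well as interneurons, even with inhibition working. That would not imply mixed-up vials. Nor would it measure NaV1.1 levels, since other subtypes or upstream cells may contribute. Log the fiber volley and field EPSP slope to catch altered input.

Analyze by group. For before and after probabilities p1 and p2, with n independent trials each, the change has standard error sqrt[(p1(1−p1) + p2(1−p2))/n], about 0.22 at ten trials. For per-cell labels, an unvalidated option is fifty trials, requiring a change exceeding two standard errors and the range in your time-matched vehicle arm.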